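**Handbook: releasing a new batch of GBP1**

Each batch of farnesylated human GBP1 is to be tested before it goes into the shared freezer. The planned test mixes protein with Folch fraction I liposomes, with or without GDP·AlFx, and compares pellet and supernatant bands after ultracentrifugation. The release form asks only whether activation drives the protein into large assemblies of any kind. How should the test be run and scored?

A pellet band arises when protein joins something large enough to sediment, whether a coated vesicle or a free polymer. That matters when the aim is to show coating, because activated GBP1 coats brain polar lipid but mostly polymerizes on its own beside Folch. Results on that preference vary among labs, so people who need coats should check their material by electron microscopy with a liposome-free control. The release form accepts any large assembly, however, so ordinary sedimentation answers it.

1. Clear the thawed protein by ultracentrifugation. This removes existing aggregates that would otherwise inflate the pellet.
2. Prepare two tubes of 10 µM GBP1 in magnesium-containing buffer, each with 0.5 mg/ml Folch liposomes extruded to 100 nm. Magnesium supports activation, and the planned lipid is suitable because either product counts.
3. Give one tube 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and give the other the same volume of buffer. The second tube shows how much protein sediments without activation.
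4. Leave both at room temperature for 10–15 minutes so that assemblies have time to form.
5. Spin the tubes together at the usual liposome-pelleting settings. A shared run keeps their recoveries comparable.
6. Remove each supernatant promptly and resuspend its pellet to the same volume. Equal gel loadings will then represent equal shares of the reaction.
7. Run SDS-PAGE and calculate P/(P + S), where P and S are the pellet and supernatant band intensities. This ratio allows for small differences in total protein between tubes.
8. Record the value as the fraction sedimented, since that is what the spin measures. If activation makes no clear difference, hold the batch and check its farnesylation and the activating reagents. If activation clearly moves protein into the pellet, release the batch.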